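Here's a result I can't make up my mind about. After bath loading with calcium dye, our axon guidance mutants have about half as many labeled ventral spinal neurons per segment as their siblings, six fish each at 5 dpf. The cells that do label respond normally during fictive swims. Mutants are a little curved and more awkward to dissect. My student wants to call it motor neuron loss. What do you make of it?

I wouldn't call it motor neuron loss yet. Bath loading counts cells that the dye reached. In skinned zebrafish larvae with intact muscle, AM dye probably enters motor neurons through their peripheral axons, so a neuron whose axon misses the muscle could be alive but unlabeled. Normal responses tell you nothing about the unlabeled cells. I'd consider these explanations, in order:

1. Loading is poorer in mutants, because their axons are misrouted or the fish are harder to skin. Check your existing stacks for dimmer somata, and stain with znp-1 to see whether motor axons reach the muscle. Skin matching areas, leave the muscle intact and load for a full hour. Injecting dye into the cord should bypass both problems, though it also labels interneurons.
2. The neurons are displaced. Guidance mutations can move somata, and curvature shifts your optical plane, so count through the full cord depth.
3. There really are fewer, through altered specification or death after failing to reach their targets.

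The deciding experiment is a count that needs no dye uptake. Assuming these are zebrafish, use an mnx1 reporter if it is already in the line, or stain for Islet1/2 or Hb9, using sections if penetration is poor. Islet also labels dorsal sensory neurons, so exclude those. Count the same segments in about eight to ten fish per genotype from at least two clutches, using coded images and treating each fish as one replicate. Avoid muscle backfills, because misrouted axons would also mimic loss.

If the deficit holds, compare 2 and 5 dpf. Normal early counts followed by a decline would support your student, especially with increased activated caspase-3 staining in between.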